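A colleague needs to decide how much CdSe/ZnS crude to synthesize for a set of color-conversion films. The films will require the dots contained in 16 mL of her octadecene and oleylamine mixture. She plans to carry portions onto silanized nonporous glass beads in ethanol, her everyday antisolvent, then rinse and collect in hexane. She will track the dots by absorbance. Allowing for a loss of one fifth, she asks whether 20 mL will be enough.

The arithmetic is right, but the assumed recovery belongs to a different loading solvent. About 80% is what to expect with methanol, which keeps the oil as a second phase while the dots remain on the beads. Ethanol's ability to precipitate them gives her no yield to budget with. Its agglomerates don't appear to adhere to flat slides, and capture in a packed bed remains undetermined.

She should condition and load with methanol, using 2 mL of crude per 24 mL of column. Next come two elution volumes of methanol, half an elution volume of ethanol, and hexane for collection. An elution volume is the amount that clears 99.5% of a dye pulse.

Because the expected yield rests on one formulation, with 19% oleylamine by volume, she should measure hers on a small column. The recovered fraction, R, is dilution-corrected first-exciton absorbance times volume for the product, divided by the same quantity for the feed. She then needs 16 mL/R, so 20 mL leaves nothing spare at R = 0.8.

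She should switch to methanol loading and size the synthesis from her measured R.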